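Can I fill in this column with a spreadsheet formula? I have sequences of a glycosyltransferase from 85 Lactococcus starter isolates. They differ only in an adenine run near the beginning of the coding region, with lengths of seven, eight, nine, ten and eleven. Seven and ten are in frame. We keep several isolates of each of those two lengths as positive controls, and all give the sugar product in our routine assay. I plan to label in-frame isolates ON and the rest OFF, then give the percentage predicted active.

Go ahead and score them by reading frame. For a tract of length n, have the formula return ON when n − 7 is divisible by three and OFF otherwise. Divide the ON count by 85 and multiply by 100.

That rule can mislead when an isolate has an in-frame length whose activity nobody has demonstrated. The run is translated, so three more bases put another amino acid into the enzyme, and an enzyme may fail to tolerate even that small change. Such an allele would be listed as unresolved and kept out of the ON count pending an assay.

Your positive controls already settle the matter, though. Seven and ten are your only in-frame lengths, and each yields product in several isolates. With the rest of the gene identical, both deserve an ON call. Eight, nine and eleven disrupt the frame early, so they are OFF. That accounts for all 85 isolates, and a binary column with one percentage describes them properly.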